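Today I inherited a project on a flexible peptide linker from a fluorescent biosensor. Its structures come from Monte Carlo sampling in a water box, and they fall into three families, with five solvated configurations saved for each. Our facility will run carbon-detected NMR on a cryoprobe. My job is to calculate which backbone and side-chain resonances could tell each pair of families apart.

A Monte Carlo configuration freezes water just as an MD frame does, and carbon detection still averages over solvent motion. If I carry those waters into DFT, five arbitrary shells per family could add enough spread to mask most distinctions, especially in side chains.

I will therefore relax each structure with PM7 in its fixed shell, remove the water, and compute GIAO shifts using only COSMO (ε = 78.4). Poorer absolute amide proton values are acceptable, because I need differences, and common offsets drop out.

Before queuing that, I will run UCBShift-X and SPARTA+. They should discriminate at least as well, leaving DFT to extend the coverage.

For each pair of families, I will divide the absolute difference in means by √[(s_A² + s_B²)/2], with s the standard deviation within a family, and flag values above 3.29. Every carbon gets scored, since its type says little about its usefulness.

Support for this choice is limited and varies across groups. Whoever uses my ranking should rerun several residues with their shells and see whether the spread grows.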